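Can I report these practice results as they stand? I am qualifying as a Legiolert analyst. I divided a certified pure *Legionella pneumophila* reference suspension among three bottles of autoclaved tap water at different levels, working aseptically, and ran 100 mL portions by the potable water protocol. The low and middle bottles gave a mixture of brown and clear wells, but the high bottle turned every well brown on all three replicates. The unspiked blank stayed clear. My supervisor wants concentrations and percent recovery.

Most people would count the positive wells and look up the most probable number (MPN), and that is the right thing to do here.

That reading becomes unreliable with water from real plumbing, where other bacteria can turn wells brown or cloudy. An organism established at one outlet can fill its trays repeatedly even though another outlet gives true positives, so those trays need randomly chosen positive wells checked by species-specific PCR. You put a pure reference strain into autoclaved water aseptically. There is no second organism to produce the signal, so you can go straight to the calculation.

1. Check that your records show the incubation specified for potable water, which is seven days at 39 °C with humidity.
2. Compare each tray with the blank. Count a well as positive if it shows any brown color or more turbidity than the blank, and tally large and small wells separately.
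3. Look up each pair of counts in the manufacturer's table. Since you tested 100 mL undiluted, the value is already in MPN/100 mL.
4. Record the high bottle as greater than 2,272.6 MPN/100 mL. A full tray gives only a lower bound, so it cannot supply a recovery figure. If you need that level, prepare it afresh, dilute it into range with sterile diluent, and multiply the table value by the dilution factor.
5. Work out each bottle's expected concentration from the certificate and your volumes. For each tray within range, percent recovery is 100 times the measured concentration divided by the expected concentration.
6. Compare the recoveries with your laboratory's acceptance limits, and report the replicates with their 95% confidence intervals. Some scatter is normal for MPN estimates.

Once the readings are recorded, dispose of the trays through your usual biohazard route.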